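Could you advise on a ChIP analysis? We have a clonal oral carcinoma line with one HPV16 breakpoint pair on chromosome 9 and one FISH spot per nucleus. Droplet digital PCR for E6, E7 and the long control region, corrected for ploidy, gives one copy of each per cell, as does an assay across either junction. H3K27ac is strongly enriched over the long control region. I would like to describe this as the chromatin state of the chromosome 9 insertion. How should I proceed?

Go ahead and assign the enrichment to chromosome 9. That assignment becomes risky in lines with many viral copies, where a virus-only tandem array can go unnoticed beside a mapped virus-host array, even with one breakpoint pair and one FISH spot. Viral ChIP signal then averages over both. Your digital PCR, however, counts one viral copy per cell, and the mapped insertion accounts for it, leaving none to form another array. Calculate ChIP/input over the long control region, compare it with a negative host region across replicates, and report it for that site.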